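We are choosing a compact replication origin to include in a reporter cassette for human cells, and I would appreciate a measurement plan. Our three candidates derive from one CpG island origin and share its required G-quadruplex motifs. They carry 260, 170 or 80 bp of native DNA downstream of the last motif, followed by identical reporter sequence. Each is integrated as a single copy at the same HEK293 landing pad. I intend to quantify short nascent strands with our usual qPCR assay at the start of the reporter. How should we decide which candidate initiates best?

Give each candidate its own amplicon, placed equally far from the motifs. Your usual assay would sit 180 bp closer to them in the smallest candidate than in the largest. Nascent strand abundance peaks near the initiation site even when the strands are a kilobase long, so that shift could alter the signal about twofold and favour the smallest candidate unfairly.

1. Mark the 3′ end of the last required motif as zero. Count downstream along the G-rich strand, where initiation is expected.
2. Pick a distance D that gives an insert-specific product in every candidate. A workable choice is 330 bp, although it is not a known optimum. Always measure to the amplicon midpoint.
3. Place each midpoint D − L bp into the reporter, where L is the native DNA remaining after the motif. For L values of 260, 170 and 80 bp, the positions are 70, 160 and 250 bp. Match within about 20 bp. This step matters most.
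4. Calibrate every pair on genomic DNA from the corresponding line, so that primer efficiency is not mistaken for activity.
5. Express enrichment relative to a strong endogenous origin in the same preparation. Account for copy number, since your insert is single-copy and the reference may not be. Measure background about 5 kb away.
6. Run all three pairs on every candidate, using at least two independent clones, and plot enrichment against distance from the motif. Overlapping profiles suggest equal strength. A consistent gap at several matched distances supports a real difference.
7. Inspect the shapes before choosing. If a profile has shifted or broadened, initiation may no longer be anchored to the motifs, and one amplicon cannot rank that candidate. Replication timing offers a further check, though an imperfect one, because promoter changes can alter timing while largely sparing nascent strand signal.

The evidence for the size of the position effect is slim and comes from chicken cells. Your own profiles will show how much it matters here, so do not apply a fixed correction factor.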